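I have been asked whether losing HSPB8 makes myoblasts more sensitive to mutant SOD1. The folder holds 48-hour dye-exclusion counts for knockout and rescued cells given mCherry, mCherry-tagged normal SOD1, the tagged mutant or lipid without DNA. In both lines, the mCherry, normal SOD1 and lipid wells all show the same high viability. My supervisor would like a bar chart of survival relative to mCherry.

Is mCherry a fair baseline? Cells with weak protein quality control can die from expressing even a plain fluorescent protein. Dividing by that depleted control would flatter the knockout and conceal rescue, and I would need the lipid wells as my reference.

Here, though, both control constructs match lipid alone in the very lines I am comparing, so neither denominator has dropped. I will divide each construct's viable fraction by its own line's mCherry value, draw the chart as requested, and see whether the gap between normal and mutant SOD1 narrows with rescue.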